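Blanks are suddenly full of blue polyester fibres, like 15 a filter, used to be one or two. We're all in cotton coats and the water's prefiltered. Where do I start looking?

Start with anything blue that arrived when the blanks jumped, especially a microfibre cleaning cloth or mop, then someone's fleece or cuffs under a coat. One colour and polymer usually means one source. Check the coat labels too, as some are polycotton, and ask whether the laundry or cleaners have changed.

Take tape lifts from the suspects and compare them with the blank fibres under the microscope. Meanwhile, leave a damp filter exposed on the bench, and run one blank with only water and another through the full procedure. Fibres on the exposed filter point to clothing or ventilation, while fibres only in the full blank implicate glassware or reagents. If the water blank is dirty too, check the wash bottle, funnel and filter stock.

Remove the source, wet-wipe, rerun blanks, and flag blue polyester in samples processed since the jump.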